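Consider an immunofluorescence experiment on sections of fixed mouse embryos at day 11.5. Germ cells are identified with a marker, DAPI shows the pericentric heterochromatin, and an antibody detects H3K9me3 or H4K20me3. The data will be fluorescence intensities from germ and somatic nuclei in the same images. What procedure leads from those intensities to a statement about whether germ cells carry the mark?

The usual inference treats a dark germ cell beside a bright somatic cell as unmarked, which assumes that detection works equally well in both. Yet signal depends on how much mark exists and on how well the preparation reveals it. Here both marks are reduced but present, and routine preparation makes them seem lost.

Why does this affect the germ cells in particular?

Preparation causes the apparent loss, but the mechanism is unsettled. Their chromatin may make the epitopes less available, or an insensitive preparation may simply miss weaker marks.

Either way, we must hold the tissue constant and vary the preparation. Remove the embedding medium from neighbouring sections. Post-fix one for 10 minutes at room temperature and the other for 30 minutes at 37 °C, which preserves both marks. Stain and image identically. Both began with the same chromatin, so signal confined to the second exposes an artefact.

Since extra fixation cannot rescue every target, also measure DAPI-dense regions in nuclear spreads. If either route reveals the mark, conclude that it is present.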